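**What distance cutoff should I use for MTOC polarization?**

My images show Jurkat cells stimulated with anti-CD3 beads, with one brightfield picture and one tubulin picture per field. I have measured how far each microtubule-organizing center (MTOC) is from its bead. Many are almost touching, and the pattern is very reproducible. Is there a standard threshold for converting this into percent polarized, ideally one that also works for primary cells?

**Best answer**

A percentage calculated now could count swallowed beads as synapses. Jurkat cells can take up anti-CD3 beads efficiently, and a bead in the cytoplasm may almost touch the MTOC without polarization. No threshold fixes that, and your pictures can miss it. Describe them as showing proximity, with engulfment as an alternative explanation.

For Jurkats, change to a flat stimulus. Preload them with mouse anti-CD3 on ice, allow 15 minutes at 37°C on anti-mouse IgG-coated glass, then fix and stain with phalloidin and rabbit anti-tubulin. In z-stacks of at least 70 unselected cells per condition, count MTOCs centered against the glass.

Primary cells can also ingest beads. Fix at 15 minutes and add fluorescent anti-mouse IgG before permeabilizing. Exposed beads bearing mouse antibody will light up, while enclosed ones stay unlabeled. Report the enclosed or deeply wrapped fraction, then count MTOCs less than 4 µm from a confirmed external 4.5 µm bead's center. Uptake rates are poorly established, so let your own count decide: keep beads if it is rare, and go flat if it is common.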